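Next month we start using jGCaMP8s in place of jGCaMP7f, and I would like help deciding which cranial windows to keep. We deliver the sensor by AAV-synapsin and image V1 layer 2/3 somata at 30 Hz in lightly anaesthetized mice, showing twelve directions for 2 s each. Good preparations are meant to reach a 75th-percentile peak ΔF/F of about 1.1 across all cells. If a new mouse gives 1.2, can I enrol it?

Grating responses under your conditions are about twice as large with 8s as with 7f. Your 1.1 therefore corresponds to something near 2.2, and a mouse giving 1.2 would be at little over half the expected amplitude while appearing to pass. Single-spike performance won't give you the conversion: 8f, 8m and 8s all beat 7f there, yet their grating peaks are respectively smaller, similar and larger.

Start with a few 8s control mice that have clear windows and healthy expression. Show them your twelve directions at 30 Hz. For every cell, take the peak at its preferred direction, then calculate the across-cell 75th percentile for each animal. Leave your baseline, neuropil subtraction and inclusion rules untouched so the figures remain comparable.

Set these values beside 1.1. For updating the written standard, rescaling by the 8s-to-7f ratio at these settings is the first thing to try.

Expect the controls to land around 2.2. Enrol mice that fall within their range, and hold back the 1.2 animal if it lies below it.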